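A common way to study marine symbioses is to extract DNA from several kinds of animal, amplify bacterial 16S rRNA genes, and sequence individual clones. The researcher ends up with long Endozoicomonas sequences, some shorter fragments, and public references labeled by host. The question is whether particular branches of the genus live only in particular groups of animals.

Begin with the cell. It carries several 16S copies, which may be divergent, and cloning draws one at a time. If copies differ more within strains than matching copies differ between strains, a pooled tree groups by copy type. One symbiont then occupies several branches, and uneven draws can create or conceal host patterns despite high bootstrap support. The procedure follows from this.

1. Environmental clones cannot distinguish paralogs from coexisting strains, so align sequences of at least 1,400 bases with individual copies from complete genomes or cloned isolates. Locate blocks that separate copies within strains and recur across strains. If each genome's copies cluster together, filtering is unnecessary.
2. References arose through the same sampling, so classify them alongside new sequences using those positions. No identity cutoff is established. Put ambiguous sequences aside.
3. Only matching copies are comparable, so keep one type, usually the commonest among references. Be prepared to exclude about a third. Record losses by host, and analyze any other large type separately.
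4. Realign with Hahella and Zooshikella as outgroups, for example using MAFFT Q-INS-i.
5. One gene holds limited information, so infer maximum-likelihood, parsimony, and Bayesian trees. Use GTR with gamma-distributed rates for the model-based methods, bootstrap the first two 1,000 times, and confirm Bayesian convergence.
6. Measure disagreement as relative Robinson-Foulds distance. For two fully resolved trees with n tips, this is the number of splits found in only one tree divided by 2(n − 3). It can remain around two-thirds.
7. Any single tree may thus overstate resolution, so interpret only strict consensus clades, favoring those spanning individuals, sites, and studies.
8. Fragments carry less information, so assign them last. Remove other types, flag fragments lacking diagnostic positions, and apply a naive Bayesian classifier trained on your clades at 80% confidence. Unassigned fragments need not be novel.

As a check, mark type and host on an unfiltered tree to see which explains its branches. Agreeing methods can still share a bias, and conclusions finer than broad host groups may require genomes.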